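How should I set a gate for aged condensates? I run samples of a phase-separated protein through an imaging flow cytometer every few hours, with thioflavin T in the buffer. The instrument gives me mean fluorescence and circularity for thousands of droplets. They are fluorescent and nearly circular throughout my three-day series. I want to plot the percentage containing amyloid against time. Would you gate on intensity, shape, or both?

I would use neither for timing. Your cytometer scores droplet images, so it shares a microscope's weakness. Liquid condensates can be ThT-positive from the outset and keep their appearance as the sample forms amyloid. A low gate counts fresh droplets, while a high gate or a shape requirement may count nothing. Evidence for unchanged brightness is limited, so test your own system against a bulk measurement.

Put a new, unfractionated mixture with 20 µM ThT in a sealed plate. Measure at 440 nm excitation and 485 nm emission every quarter hour, keeping temperature and shaking consistent. Choose a gain at which preformed fibrils stay on scale, and subtract the dye blank.

If the trace rises beyond control drift and levels off, report when it crosses (fresh signal + plateau signal)/2. Repeat with separate preparations. Seeding parallel wells should bring that crossing forward. Confirm by negative-stain EM that unbranched fibrils appear with age, including without dye.

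This gives half the signal change, which cannot be read as the percentage of droplets converted.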